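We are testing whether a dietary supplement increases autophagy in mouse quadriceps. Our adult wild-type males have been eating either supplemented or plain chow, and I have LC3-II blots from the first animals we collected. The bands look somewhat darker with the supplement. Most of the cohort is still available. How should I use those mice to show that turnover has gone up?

Calling darker bands faster turnover could get the direction wrong, because slower clearance also raises LC3-II. Block turnover with intraperitoneal colchicine, 0.4 mg/kg at 0 and 24 hours, and collect at 48 hours. Compare the colchicine-minus-vehicle difference between chows.

This usually works without fasting, but laboratories disagree, so first verify accumulation in quadriceps from mice eating plain chow. Should that fail, or should you want induced flux, add approved, monitored groups fasted as briefly as possible during treatment. Leave the dose alone, since 0.6 mg/kg can kill.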